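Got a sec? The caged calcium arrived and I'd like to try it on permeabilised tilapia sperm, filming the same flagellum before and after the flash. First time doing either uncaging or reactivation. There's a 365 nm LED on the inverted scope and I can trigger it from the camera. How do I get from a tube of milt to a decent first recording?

Get reactivation working first, then add the cage. Strip milt without urine or water, keep it on ice, and check that it swims when diluted.

As a starting point, mix 1 µl into 50 µl of cold 150 mM potassium acetate, 20 mM HEPES pH 7.8, 1 mM DTT, 0.5 mM EGTA and 0.04% Triton X-100. After 30 seconds, dilute twentyfold into room temperature buffer without Triton, containing 1 mM ATP and 2 mM magnesium. Tilapia sperm may need calcium to start, so try a series and choose the lowest that supports beating.

Check that tails also beat at the calcium level you expect after the flash. In zebrafish, more ATP speeds the beat but fewer sperm reactivate, especially in high calcium. Tilapia may differ, but if few beat, titrate ATP up from 50 µM in high calcium, with 50 µM ADP to even out beat frequency, and use the level that keeps most beating.

For uncaging, replace the reactivation EGTA with 1 mM NP-EGTA and about 0.5 mM calcium, increasing the loading if needed. Check which cage you bought, because DM-nitrophen also binds magnesium and suits this buffer poorly. Work in dim light and put a red filter in the illumination path.

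Find a cell stuck by its head with the tail free in a shallow chamber. Film at 200 to 500 frames per second through a 40x objective that transmits 365 nm, recording one second before and three after a 50 ms flash. Adjust the duration from there, using a fresh field each time.

Flash a sample without cage to check for UV effects. If nothing responds, add a calcium indicator to confirm release.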